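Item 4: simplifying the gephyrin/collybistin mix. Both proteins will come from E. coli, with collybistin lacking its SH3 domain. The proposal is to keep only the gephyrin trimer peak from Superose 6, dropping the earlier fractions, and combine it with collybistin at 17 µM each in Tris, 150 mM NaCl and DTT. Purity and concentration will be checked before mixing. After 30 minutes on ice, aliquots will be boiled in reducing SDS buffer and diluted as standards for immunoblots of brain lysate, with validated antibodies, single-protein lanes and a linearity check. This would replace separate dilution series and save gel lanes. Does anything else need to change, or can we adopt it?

The mixture's only job is to deliver known amounts of two polypeptides to a denaturing gel. Changes to the preparation therefore matter if they alter the amount loaded or its recognition by the antibodies.

Discarding the earlier Superose 6 fractions removes larger gephyrin assemblies and aggregates. That could matter in a study of complex formation, where oligomeric state may govern behaviour, but boiling in reducing SDS converts trimers and larger noncovalent assemblies to the same subunits. Because purity and concentration are measured before mixing, the discarded material costs only yield. Likewise, removing the SH3 domain relieves collybistin's autoinhibition and may affect its interactions, but no activity is being measured.

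The proteins may associate during thirty minutes on ice at 17 µM each. Even if larger clusters formed, the procedure contains no spin or filtration to remove them, and SDS should dissociate them. Any appreciable loss or interference caused by mixing would show against the single-protein lanes already included.

Bacterial expression omits mammalian modifications, and truncated collybistin will run below the SH3-containing brain isoforms. A standard need not comigrate exactly with its target, however, provided that it carries the epitope and transfers comparably. An antibody directed against the missing domain would fail, but the antibodies are validated and the collybistin lane would make that failure obvious. These considerations also apply equally to separate dilution series, so combining the proteins introduces no new difficulty here.

Sharing lanes could introduce overlapping signals, but gephyrin, at roughly 90 kDa, is well separated from collybistin, at roughly 50 kDa, and the single-protein lanes would identify cross-reaction or a gephyrin fragment at the lower position. An equimolar standard need not mirror the ratio in brain, since each protein is read against its own curve, and the planned linearity check establishes the usable range for each.

The combined standard saves lanes, and the existing controls cover the ways it could plausibly mislead. Adopt the proposal as written.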